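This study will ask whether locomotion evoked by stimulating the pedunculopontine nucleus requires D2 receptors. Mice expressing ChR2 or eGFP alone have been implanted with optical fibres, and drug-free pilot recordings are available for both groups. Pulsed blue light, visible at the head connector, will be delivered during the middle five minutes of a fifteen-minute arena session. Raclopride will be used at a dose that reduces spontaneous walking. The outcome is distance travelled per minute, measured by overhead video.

**Primary comparison.** Survival of the effect will be judged by comparing ChR2 and eGFP mice that have both received raclopride and light. The drug may make opsin-free animals move during illumination even if they ordinarily ignore it. Neither the pilot recordings nor light-off periods can measure that response, and analysing ChR2 mice alone would count it as drug-resistant stimulation.

**Allocation.** Every mouse in both groups will receive raclopride and vehicle in counterbalanced order, separated by a washout. Light power, injection timing and previous exposure will be matched. Group sizes will be chosen from pilot variability to detect the attenuation contrast below.

**Calculations.** The analysis will proceed in four steps.

1. We will calculate Δ for each session as light-on minus baseline distance per minute. We will keep absolute units because a suppressed baseline exaggerates percentage changes.

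2. We will compare Δ between raclopride and vehicle in eGFP mice. Treatments will be kept separate, since pooling could mask a light response confined to drug sessions.

3. We will estimate S = mean Δ(ChR2) − mean Δ(eGFP) under each treatment, with 95% confidence intervals.

4. We will estimate attenuation as S(raclopride) − S(vehicle), the group × drug × phase interaction, accounting for repeated measurements within mice.

**Interpretation.** We will claim survival only if the interval for S(raclopride) lies above zero. A reliably negative attenuation contrast will indicate a reduced effect, and both findings may hold together. If both groups rise and the intervals are wide, dependence will be reported as unresolved. Should the drugged eGFP sessions be unavailable, we will state that a nonspecific light response cannot be excluded.

**Precautions and limits.** Connectors will be shielded, and additional raclopride sessions with the laser off will assess drift. Evidence for the artefact rests on one drug, dose and setup, and neither its mechanism nor shielding has been tested. We will therefore take its size from our own controls.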